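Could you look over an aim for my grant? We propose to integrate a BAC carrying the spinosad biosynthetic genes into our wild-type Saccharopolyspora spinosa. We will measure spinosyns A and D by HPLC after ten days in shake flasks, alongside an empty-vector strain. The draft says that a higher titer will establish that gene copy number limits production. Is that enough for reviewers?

Add a strain with those genes deleted from the native locus and one verified copy, cloned from your parent, at the integration site. Your present comparison changes copy number and chromosomal context together. In an actinomycete, a relocated cluster alone can match two copies, though findings vary between labs, so test yours. Ferment several independent clones of each type together. If the relocated strain matches the improved two-copy strain, one copy suffices. Write that you will credit the gain to dosage if relocation only restores empty-vector titer while two copies exceed it.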